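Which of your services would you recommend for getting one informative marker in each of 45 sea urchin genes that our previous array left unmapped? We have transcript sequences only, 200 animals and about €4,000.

I would recommend targeted amplicon sequencing. Sea urchins are so polymorphic that one amplicon usually contains several SNPs, giving a good chance of an informative marker without separate discovery.

1. Align your transcripts to the closest sea urchin genome to locate exon boundaries.
2. Design two amplicons of 150 to 200 bp per gene, each within one coding exon, since primer site variation causes allele dropout.
3. Test the parents and about ten offspring, assuming these are mapping families.
4. Run the best amplicon per gene on all 200 animals at about 100 reads each, scoring haplotypes.

Your €20 per animal is plausible but tight, so request a quote including primers, pilot and analysis. If it runs over, 100 offspring from one family should place the genes. Stubborn genes can be rescued by Sanger sequencing the parents and designing individual assays.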